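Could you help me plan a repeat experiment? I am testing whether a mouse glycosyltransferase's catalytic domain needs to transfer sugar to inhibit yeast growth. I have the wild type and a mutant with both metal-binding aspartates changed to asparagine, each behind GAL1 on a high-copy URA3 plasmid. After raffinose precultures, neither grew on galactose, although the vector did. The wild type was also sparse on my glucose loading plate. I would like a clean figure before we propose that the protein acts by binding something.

Hold off on the binding model, because the sparse row may be your best evidence for catalysis. Glucose represses GAL1 incompletely, and a few enzyme molecules can modify many targets. On galactose, your mutant may be abundant enough for slight remaining activity to stop growth, hiding the difference.

1. Make fresh transformants of all three plasmids on glucose medium lacking uracil. Record whether wild-type colonies are few or small.
2. Grow several independent colonies of each in selective glucose. Drop the raffinose, which lifts repression and may select suppressors.
3. Bring every culture to an OD600 of 1.0 and prepare fivefold dilutions. Matched densities and agreement between transformants are your assurance of equal loading, which the glucose plate cannot provide.
4. Spot 4 µL onto selective glucose and galactose plates, with the vector on each. Incubate at 30°C for three to five days.
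5. Read glucose first. This is the step that matters most. If the mutant keeps up with the vector and the wild type falls behind, that supports catalytic dependence even if both fail on galactose. A gap of k spots is roughly a 5^k-fold difference.
6. If both grow normally on glucose, turn to galactose. Should both fail there, the assay is saturated, and you need a titratable promoter. If both fail even on glucose, move to a low-copy plasmid or weaker promoter.
7. Induce briefly and blot to confirm that the mutant protein is made.
8. Assay the mutant in vitro, or introduce a further active-site substitution. Recovery on galactose at similar protein levels would implicate residual catalysis.

Please include that last step. Support for this pattern is limited and qualitative, with leak and residual activity inferred, so your overexpressed mutant could still harm cells by another route. In the figure, show both plates and label them as low and high expression.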